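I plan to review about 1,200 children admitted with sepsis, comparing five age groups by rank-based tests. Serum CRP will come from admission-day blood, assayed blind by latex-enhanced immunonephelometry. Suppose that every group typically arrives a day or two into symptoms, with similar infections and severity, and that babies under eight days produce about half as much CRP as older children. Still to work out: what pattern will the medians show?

Let's start with what sets a serum CRP value: how fast the liver makes it and how long it has been doing so. CRP begins rising about six hours after the stimulus, peaks at around two days, and clears with a half-life of roughly 19 hours. If newborns were sampled much earlier in their illness, we could mistake timing for an age effect. Here every group arrives a day or two into symptoms with similar infections and severity, so concentration should broadly follow production.

Could birth itself fill the gap? Very little maternal CRP crosses the placenta, but delivery causes a temporary rise, usually of a few mg/L and sometimes 10 or more. If we take an illustrative septic median of 100 mg/L in older children and 50 in newborns, we would need several tens of mg/L in most babies to erase the difference. The usual birth response is too small.

Could the assay flatten it? Nephelometers routinely dilute and rerun high samples, and a ceiling would have to sit near the newborn median to hide the contrast. That is unlikely, and a few capped extremes would barely affect medians or ranks.

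So we expect the median for babies under eight days to be the lowest, at roughly half that of the older groups, provided they form their own age band. The other four medians should be higher and broadly similar, since nothing given implies a steady climb with age. Individual values will overlap widely, but with about 1,200 children and a reasonably sized newborn group, rank-based tests should detect the difference.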